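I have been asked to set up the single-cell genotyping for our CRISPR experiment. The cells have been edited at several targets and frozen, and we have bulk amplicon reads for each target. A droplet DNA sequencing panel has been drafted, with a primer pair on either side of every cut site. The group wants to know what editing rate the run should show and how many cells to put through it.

My first thought is to quote the bulk rate, since the primers flank the edits. But droplet assays can substantially undercount deletions over about 40 bp in short amplicons, even with both primer sites intact. So I need deletion lengths before I promise anything.

For each target, I will take the bulk edited fraction, E, and the share of edited reads with those long deletions, L. Then I will subtract the common deletion sizes from the panel amplicon and flag products under roughly 170 bp.

For a flagged amplicon that nobody has validated, I will size the run on E × (1 − L), essentially the small-indel frequency alone. If E were 0.80 and L were 0.25, I would budget for 60% reported editing, and so for a third more cells to see the same number of edited alleles. Targets where long deletions are rare keep their bulk rate.

These cutoffs rest on little evidence, and my figure predicts only detection. I will pilot both assays on one population, compare indel-length histograms, and drop the discount wherever the long deletions come through.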